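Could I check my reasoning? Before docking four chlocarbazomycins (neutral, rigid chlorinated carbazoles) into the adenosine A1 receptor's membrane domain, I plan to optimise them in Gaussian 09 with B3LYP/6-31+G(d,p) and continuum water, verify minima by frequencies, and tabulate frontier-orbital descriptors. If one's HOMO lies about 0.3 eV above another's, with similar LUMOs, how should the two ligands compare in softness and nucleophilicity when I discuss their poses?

Let's draw the two LUMOs level and put ligand A's HOMO 0.3 eV above ligand B's. A's gap is then 0.3 eV smaller. Taking hardness as half the gap, we get a hardness 0.15 eV lower, and softness rises as its reciprocal. For a rough carbazole gap of 4.5 eV, that makes A about 7% softer. Its higher HOMO also makes it the better electron donor.

Could the method reverse that order? B3LYP orbital energies are imperfect in absolute terms, but the errors largely cancel across close analogues, and these neutral, rigid molecules leave little ambiguity about charge or conformation. Water is also more polar than the receptor pocket, but changing the continuum should shift both ligands similarly. We would need a differential error of 0.3 eV, which is unlikely, though we should check that both HOMOs are comparable ring π orbitals.

The other risk is asking these descriptors to explain too much. Binding here is noncovalent and depends on shape, desolvation, hydrogen bonding and dispersion, and ordinary docking scores do not use orbital energies. A modest softness difference could easily be outweighed by where a chlorine sits.

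So we can describe the higher-HOMO ligand as modestly softer and more nucleophilic, by 0.3 eV on a HOMO-based nucleophilicity scale, stating which softness convention we use. When discussing poses, we can call it the more electron-donating and probably more polarisable π system, while basing any claim of better binding on the actual contacts.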